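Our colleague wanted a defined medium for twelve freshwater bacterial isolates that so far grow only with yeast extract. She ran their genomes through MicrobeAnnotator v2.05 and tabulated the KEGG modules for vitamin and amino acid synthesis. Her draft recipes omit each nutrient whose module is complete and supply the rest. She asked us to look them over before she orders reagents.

These recipes could omit nutrients the isolates cannot make. Where a KOfam profile lacks a bit score threshold, her annotator accepts even the feeblest match, which can falsely complete a pathway. She should look up those KEGG Orthologs (KOs) in her release's metadata, strike them out, and treat modules that depend on them as unassessed, keeping those nutrients in the medium. Divergent enzymes can also leave false gaps. An unannotated protein earns a KO only when all its raw hits reaching half their thresholds, at e-values of 1e-5 or less, name that KO. She should then recalculate completeness and redraft.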